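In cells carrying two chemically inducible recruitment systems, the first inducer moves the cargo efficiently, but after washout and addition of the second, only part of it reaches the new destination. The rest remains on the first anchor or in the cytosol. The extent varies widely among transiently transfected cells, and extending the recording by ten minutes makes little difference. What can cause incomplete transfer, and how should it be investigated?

Most likely, the first inducer is still holding the cargo after washout. High-affinity complexes can persist for hours, notably with rapamycin, so ten more minutes would change little. The variation between cells suggests that expression ratios also contribute. I'd investigate in this order.

1. Test release by washing out the first inducer without adding the second, then following the cargo for 30 to 60 minutes. If it stays anchored, use the lowest effective dose, a shorter pulse and continuous perfusion, or a competitor where one exists.
2. Test capacity by giving the second inducer alone and plotting recruitment against the anchor-to-cargo ratio. Too little second anchor leaves cargo in the cytosol. Start with about threefold more anchor plasmid than cargo, then move to stable lines.
3. Titrate the second inducer. Too little gives partial occupancy, while an excess of a bivalent compound can saturate both partners separately.
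4. Check cross-reactivity by testing each inducer with only the other system's anchor, particularly for related pairs such as ABA and mandipropamid. Micromolar ABA-AM can weakly activate the mandipropamid receptor, so if added second it could hold some cargo on the first anchor. Titrate a cross-reacting inducer downward, trying about 200 nM for ABA-AM, and replace one system if no dose is both selective and effective.

The first two tests fit into one session and should separate the main causes. Tag both anchors and quantify all three cargo pools per cell. If release remains limiting, use a reversible first step, such as a trimethoprim-based dimerizer competed off with free trimethoprim, or light-controlled iLID.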